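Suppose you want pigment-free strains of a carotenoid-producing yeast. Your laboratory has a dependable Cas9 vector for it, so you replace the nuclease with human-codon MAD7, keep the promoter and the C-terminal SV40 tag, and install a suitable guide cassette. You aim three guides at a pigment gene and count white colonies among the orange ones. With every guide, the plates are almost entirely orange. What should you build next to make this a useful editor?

Compare nuclear localization signals first. Keep your SV40 construct, and build a partner whose single C-terminal signal comes from one of this yeast's own nuclear proteins. If possible, put both signals on several differently coded MAD7 genes, holding the promoter and guide constant. Choose a target whose adjacent motif begins with three thymines. Score 40–70 random transformants per construct for color, and record the total colony yield, since scarcity may indicate toxicity.

Why question a part that already worked? It worked on Cas9, and a signal that suits one nuclease can fail another. In Komagataella phaffii, MAD7 can edit over ten times as often with the host's Set7 signal as with SV40. You might prefer to order a host-optimized gene, but in that yeast recoding can nearly eliminate editing, and it can change which signal is better. That is why we vary both together.

The evidence is narrow, and a native signal may lose in your species. Let your comparison decide, then check the winner at other loci and confirm frameshifts by sequencing.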